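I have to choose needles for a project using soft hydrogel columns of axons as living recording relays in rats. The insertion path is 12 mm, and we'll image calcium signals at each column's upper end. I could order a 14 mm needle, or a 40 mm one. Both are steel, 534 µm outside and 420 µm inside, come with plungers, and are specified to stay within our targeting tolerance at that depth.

The natural fear is that the longer shaft will wander, but both meet our tolerance.

What they have in common matters more: each leads with a hole, just behind which sits something easily crumpled. When a hole is forced through a soft medium, part of the medium comes inside, and drives the contents back until they can go no farther and have to give.

For us, that means brain shoving cell bodies and axons toward the plunger. A relay compacted like that would no longer span its column, and I might read its silence as a failure to form synapses. Neither needle prevents this, so I should ask which leaves room for something that does.

Tissue can invade even a 420 µm bore on the way down, and the answer is a sealed sheath, opened only at the target. A 12 mm insertion takes about 20 mm of tubing, so that I can grip it above the skull, plus bare shaft to pull it onto. That means the 40 mm needle.

I'll order 559 µm bore polyurethane with it. Each sheath gets a heat seal, trimmed to 0.5 mm and cut three times lengthwise, with the tearing tested in gel. It goes on sterile after loading. With the dura open, I'll descend, lock the needle, pull the sheath until the tip emerges, and retract both over a separately held plunger.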